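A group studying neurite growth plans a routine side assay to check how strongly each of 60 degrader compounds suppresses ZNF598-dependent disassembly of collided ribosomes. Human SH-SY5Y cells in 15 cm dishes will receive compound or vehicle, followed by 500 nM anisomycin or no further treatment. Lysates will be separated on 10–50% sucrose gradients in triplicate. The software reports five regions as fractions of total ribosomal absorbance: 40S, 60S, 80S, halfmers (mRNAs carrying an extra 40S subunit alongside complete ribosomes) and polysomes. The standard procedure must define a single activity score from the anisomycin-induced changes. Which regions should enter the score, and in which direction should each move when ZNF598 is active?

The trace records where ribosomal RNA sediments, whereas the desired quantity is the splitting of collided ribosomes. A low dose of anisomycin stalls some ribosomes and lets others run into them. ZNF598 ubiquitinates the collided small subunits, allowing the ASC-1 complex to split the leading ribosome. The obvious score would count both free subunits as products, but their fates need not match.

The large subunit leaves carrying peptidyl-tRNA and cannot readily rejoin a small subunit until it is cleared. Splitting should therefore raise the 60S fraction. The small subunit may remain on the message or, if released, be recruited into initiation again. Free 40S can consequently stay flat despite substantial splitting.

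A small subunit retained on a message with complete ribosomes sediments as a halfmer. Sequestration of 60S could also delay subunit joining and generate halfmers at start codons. The score is to rank 60 compounds specifically by ZNF598 suppression, so each region must lose its response when that protein is gone. Would halfmers? Their definition says nothing about how the extra subunit arrived. It could be an initiation complex queued behind an anisomycin-stalled ribosome, with no disassembly involved.

Which regions pass that test cannot be worked out from the pathway. Experiment supplies the answer, although from a small body of evidence. Halfmers still form in ZNF598-deleted cells, by a route that remains unproven. Deletion instead blunts the movement of material from polysomes into both 60S and 80S. The monosome peak therefore carries useful signal, even though simple splitting predicts only subunits.

Score the anisomycin-induced rise in 60S plus the rise in 80S plus the fall in polysomes, expressed relative to vehicle. Active ZNF598 should give a high value and an effective degrader a low one. Omit 40S, and omit halfmers because they risk masking suppression. Before screening, compare wild-type and knockout profiles to confirm that the three scored regions separate them.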